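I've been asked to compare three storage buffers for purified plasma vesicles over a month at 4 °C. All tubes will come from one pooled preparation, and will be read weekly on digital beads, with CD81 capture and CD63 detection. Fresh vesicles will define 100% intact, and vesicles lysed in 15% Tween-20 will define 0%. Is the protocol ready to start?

Most people would ask about donor variation, but a single pool removes it from the comparison. What bothers me is the bottom of the scale, where "broken" is taken to mean "invisible".

Detectors often respond to some small, hardy part and are indifferent to the fate of the rest. I remember that ubiquitin's supposedly frail attachment to cysteine can be found by mass spectrometry even after boiling, given ample material and no reducing agent, since a little surviving peptide suffices.

For my beads, a sliver of membrane with CD81 and CD63 suffices. My zero will read too high, and if it exceeds the fresh sample, the scale will run backwards and I'll favour the buffer that loses the most signal.

That is a real prospect. Tween-20 at 15% can take this assay to roughly 2.7 times its untreated value, probably by turning single vesicles into several detectable ones. The figure is thinly supported, but I can't use that tube as zero. Mild damage in storage might also add counts, so I'll label the axis "double-positive signal remaining".

For the floor, I'll use about 20 minutes of cooled sonication without detergent. Before starting the month, I'll test 0, 5, 10, 20 and 30 minutes at equal input, and adopt the shortest treatment that reaches a plateau close to the blank.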